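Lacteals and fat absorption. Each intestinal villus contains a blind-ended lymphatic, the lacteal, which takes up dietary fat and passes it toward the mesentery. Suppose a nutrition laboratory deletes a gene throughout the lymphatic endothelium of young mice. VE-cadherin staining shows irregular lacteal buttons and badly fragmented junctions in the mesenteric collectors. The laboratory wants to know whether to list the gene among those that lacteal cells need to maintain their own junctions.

That listing would be premature. Severe collector damage can disorganize buttons in the capillaries feeding those collectors, even when the capillaries retain the gene. Deleting everywhere therefore confounds local and indirect effects.

Delete the gene in collectors alone, verify with a reporter that lacteals are spared, and compare their buttons with those of identically treated control littermates. If the defect recurs, the original result cannot establish a local requirement. Establishing one takes sparse or lacteal-restricted deletion with healthy collectors. The evidence comes mainly from ear skin images, so test this route directly in the intestine.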